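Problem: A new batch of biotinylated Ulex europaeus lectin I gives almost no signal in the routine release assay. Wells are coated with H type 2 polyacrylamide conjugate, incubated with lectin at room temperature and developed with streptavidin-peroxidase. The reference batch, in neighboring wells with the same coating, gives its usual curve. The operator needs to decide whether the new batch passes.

Diagnosis: Blank wells can mislead when a protein meets an untried conjugate, because the carrier may display a true ligand in a way that the protein cannot use. That is why specificity screens need both albumin and polyacrylamide forms, a cold incubation and natural material before negatives are reported. Here, however, the same lectin from the reference batch binds the same conjugate on the same plate. The presentation, temperature and detection reagents all work, so the fault lies with the new batch or its handling.

Action: Continue with the existing assay on its single carrier.

1. Check the new stock's protein concentration, buffer and storage record.
2. Make fresh dilutions of both batches in the same diluent, and repeat the titration with the usual blanks.
3. If the signal remains low, check biotin incorporation and look for residual fucose if it was used during purification.
4. Apply the normal acceptance limits, and withhold the batch if it still falls outside them.

Record a confirmed failure as low assay activity relative to the reference.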